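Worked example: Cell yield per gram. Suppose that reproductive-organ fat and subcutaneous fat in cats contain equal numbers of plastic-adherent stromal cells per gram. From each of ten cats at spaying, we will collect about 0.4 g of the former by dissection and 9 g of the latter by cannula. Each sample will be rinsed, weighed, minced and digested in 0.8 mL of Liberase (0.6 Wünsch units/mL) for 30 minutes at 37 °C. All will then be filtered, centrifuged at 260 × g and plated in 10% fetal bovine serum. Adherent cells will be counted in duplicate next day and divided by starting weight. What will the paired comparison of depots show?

Dividing cell count by starting weight assumes that the same fraction of cells is recovered from each sample. Collagenase isolation of fat achieves this by suspending small fragments in ample enzyme solution, usually at least about one volume per volume of tissue, so that the matrix is digested throughout and stromal cells can escape.

Here the volume is fixed at 0.8 mL, supplying 0.48 Wünsch units per sample. The 0.4 g reproductive sample receives 2 mL and 1.2 units per gram. The 9 g subcutaneous sample receives about 0.09 mL and 0.053 units per gram, which is 22.5-fold less. The first is a suspension, while the second is nearly 10 mL of fat barely wetted with enzyme. Cells remaining in undigested fragments will be caught on the filter or float away with the fat, although their tissue still counts in the denominator.

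This would be harmless only if even the lower dose completed digestion within 30 minutes, which is unlikely with so little liquid. Cannula collection fragments the tissue and may help enzyme access, but is unlikely to offset such a large shortfall. Aspiration can also damage cells or lose them in the rinse, probably a smaller effect that would add to the subcutaneous deficit. Pairing within cats removes neither bias, because each follows the depot in every animal.

The comparison will most likely show substantially more adherent cells per gram from reproductive fat, plausibly several-fold, despite the equal true abundance. The exact ratio cannot be calculated from the enzyme ratio. A fair comparison requires matched 0.4 g portions in 0.8 mL each, or about 18 mL of enzyme solution for 9 g with equivalent mixing and plating density. Ideally both depots would be excised, and the retained tissue redigested to check that recovery is comparable.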